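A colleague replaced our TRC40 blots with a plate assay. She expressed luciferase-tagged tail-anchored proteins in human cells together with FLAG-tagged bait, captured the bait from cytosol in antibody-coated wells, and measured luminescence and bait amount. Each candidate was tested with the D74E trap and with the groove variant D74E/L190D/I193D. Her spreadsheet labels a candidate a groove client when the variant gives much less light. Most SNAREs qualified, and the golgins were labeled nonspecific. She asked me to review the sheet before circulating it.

Circulating these labels could dismiss real groove clients as sticky proteins. The spreadsheet assumes that L190D/I193D cannot bind any transmembrane segment, but the aspartates introduce a negative patch that may accommodate some. Golgin-84, CASP and giantin, which share a central transmembrane histidine, bind this variant at least as well as they bind D74E. Measuring light in a well does not change that. I recommend the following revision.

1. Annotate every segment. Mean Kyte–Doolittle hydropathy near or above 2.05, the value for Sec61β, favors trapping, with exceptions. Separately, mark central histidines as predicting retention by the aspartate variant. Do not excuse candidates because they have backup pathways, since Sec61β has them and is still lost.
2. Add D74E/L190K/I193K, along with wild-type and empty-vector wells. This is the most valuable change, because reversing the charge can expose groove binding that the aspartates leave intact. Use ultracentrifuged cytosol without detergent or crosslinker.
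3. Subtract empty-vector luminescence, divide by captured bait, and express the result relative to D74E. Keep increases visible in the sheet, and confirm key calls by blotting.
4. Relabel using both variants. A fall with aspartates supports ordinary groove binding. Persistence with aspartates and a fall with lysines suggests charge-sensitive groove binding, the behavior of golgin-84. Persistence with both suggests another mode, possibly chaperoning, as with CASP.
5. Examine cells by immunofluorescence. Trapped clients should become diffuse, and digitonin washout will show whether that pool is cytosolic.
6. If she wants to claim dependence on the pathway, deplete TRC40 and WRB together and measure client levels. Capture in a well does not prove a targeting intermediate.

The charge explanation is tentative, as it comes from a few related golgins with overexpressed bait. Her plates make it easy to check by running each retained candidate beside a version with its histidine replaced.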